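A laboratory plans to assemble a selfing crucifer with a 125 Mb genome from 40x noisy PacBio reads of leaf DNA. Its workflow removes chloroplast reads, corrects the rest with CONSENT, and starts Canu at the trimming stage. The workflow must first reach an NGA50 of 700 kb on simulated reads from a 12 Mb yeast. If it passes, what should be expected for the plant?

The workflow joins halves of two different tools, and tests the join on an easier problem than the real one. Software downstream of such a join carries assumptions about its input that the new supplier may not meet, and a gentle test may never strain them.

In this case Canu's trimming and overlap filters receive reads that Canu did not correct, and probably reject many for their remaining errors. A small simulated genome shows little of the harm, so a pass would give false confidence, and the laboratory might later blame its leaf DNA.

The size of the harm cannot be deduced, and the evidence from real reads is thin. For data like these, however, expect thousands of contigs, an NGA50 in the tens of kilobases, and perhaps only two-thirds of the genome. That can happen even when miniasm assembles the same corrected reads well.

The laboratory should let Canu correct the raw reads itself, and choose its workflow on the real plant data. Miniasm belongs in that comparison twice, once with prior correction and once with raw reads and subsequent polishing, because correction can fragment its assemblies too. For each result, check contiguity and base accuracy, and compare both total length and length in contigs over 50 kb with 125 Mb.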